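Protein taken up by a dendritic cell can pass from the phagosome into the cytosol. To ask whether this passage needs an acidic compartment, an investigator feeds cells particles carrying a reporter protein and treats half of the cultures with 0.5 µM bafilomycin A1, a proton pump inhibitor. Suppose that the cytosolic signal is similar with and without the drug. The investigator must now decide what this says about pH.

Even 0.5 µM bafilomycin can leave enough acidification to trigger escape. An unchanged signal therefore suggests, at most, that strong acidification is not required. Before claiming more, follow acid-sensitive beads throughout the chase, comparing treated cells with their own starting signal as well as with vehicle. Then measure escape under vehicle, bafilomycin and ammonium chloride, keeping the base present at the lowest dose that flattens the bead signal. Call acidification dispensable, within assay sensitivity, if escape survives both drugs with neutralisation verified. Results differ between laboratories, so check your own cells.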